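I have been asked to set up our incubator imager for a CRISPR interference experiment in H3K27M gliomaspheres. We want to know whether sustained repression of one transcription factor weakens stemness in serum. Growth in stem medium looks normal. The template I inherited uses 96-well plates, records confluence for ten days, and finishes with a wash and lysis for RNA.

I must extend the run to at least four to five weeks and count floating spheres. Ten-day confluence mostly records flattening and death in both groups, before controls have a chance to rebuild spheres. I will switch to T25 flasks to capture rare resistant cells, focus above the monolayer, and return floaters at feeds.

That final wash would discard my spheres, leaving attached controls that may have silenced the factor themselves. I will lyse each fraction separately. Since regrowth varies by line, I will try controls alone first.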